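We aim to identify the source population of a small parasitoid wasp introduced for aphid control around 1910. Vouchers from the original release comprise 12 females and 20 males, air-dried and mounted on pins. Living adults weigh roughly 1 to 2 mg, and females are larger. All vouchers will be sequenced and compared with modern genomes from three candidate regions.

**Allocation.** Most contingency reads will be held for females. Weighting them toward the smallest wasps would treat tissue as the limit, yet a 1 mg insect can retain ample DNA for a century or more. Preservation appears more decisive, and larger bodies may deteriorate further before they dry. Multiplying counts by provisional weak fractions gives 12 × 0.5 + 20 × 0.1 = 8 top-ups, six of them for females.

**Validation.** This expectation rests on limited fruit fly evidence, with mixed experience elsewhere, and may not transfer to wasps. Before releasing funds, the analyst will compare insert length, mapped fraction and duplication between sexes at low coverage and amend the split. Sex will be determined morphologically, because these wasps have no X chromosome.

**Genotyping.** Libraries finishing under 10× depth or 80% breadth will be resequenced unless exhausted. Persistently weak females will enter population assignment with one allele per site, the most frequent base, as will all males, which are haploid. Singletons will be omitted if their A/T share clearly exceeds that in modern wasps.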